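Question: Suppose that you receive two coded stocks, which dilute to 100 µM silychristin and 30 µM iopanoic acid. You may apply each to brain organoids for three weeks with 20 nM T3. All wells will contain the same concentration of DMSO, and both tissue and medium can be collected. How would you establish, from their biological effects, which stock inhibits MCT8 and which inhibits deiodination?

Model answer: Solvent effects are a familiar concern, but DMSO is matched throughout. The difficulty is that two different interventions feed into one downstream response. Such a response can distinguish them only if they really drive it differently, which a pathway diagram cannot guarantee.

One might predict that blocking entry lowers T3-responsive transcripts while blocking breakdown raises them. With chronic exposure, however, both compounds can raise them above T3 alone, an unexplained result for silychristin. Anyone requiring a decrease would conclude that neither stock inhibits MCT8.

I would therefore follow the hormone by LC-MS/MS, including vehicle, T3-only and organoid-free T3 wells. In medium taken 72 hours after the last complete change, both stocks should reduce depletion, defined as 1 − (T3 with organoids / T3 without). After ruling out tissue loss, I would measure 3,3′-T2 and 3′-T1 and calculate T2 / (T2 + T1). The stock that raises this share sharply is the likely deiodinase inhibitor. The one that leaves it near the T3-only value is the likely MCT8 inhibitor.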